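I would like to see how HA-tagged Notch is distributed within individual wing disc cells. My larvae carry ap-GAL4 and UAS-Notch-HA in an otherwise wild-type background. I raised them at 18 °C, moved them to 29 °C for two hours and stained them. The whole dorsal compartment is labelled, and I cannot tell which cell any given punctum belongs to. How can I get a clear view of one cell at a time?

Most people would first make small flip-out clones, and that is right here. A two-hour warm shift can label isolated cells without clones when it releases GAL4 from Gal80ts, because expression then begins in scattered cells. Your larvae have no Gal80ts, so GAL4 has been active all along, and a shorter shift will not thin the pattern. Replace ap-GAL4 with hs-FLP and an actin flip-out GAL4 cassette. Give a mild heat shock, dissect a day or two later, and take full-height stacks of the smallest clones.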